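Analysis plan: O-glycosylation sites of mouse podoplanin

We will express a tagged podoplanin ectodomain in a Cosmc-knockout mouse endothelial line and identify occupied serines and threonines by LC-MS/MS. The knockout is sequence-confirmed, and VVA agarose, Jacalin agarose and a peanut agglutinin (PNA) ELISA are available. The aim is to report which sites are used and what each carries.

Whatever the ELISA shows, variable modifications on serine and threonine will include Hex1HexNAc1 (core 1, 365.1322 Da), HexNAc (Tn, 203.0794 Da) and any other expected glycans. Searching for Tn alone would lose any peptide carrying core 1. Each core 1 call will require single-residue localization by electron-transfer fragmentation.

We include it because MS reveals minor glycopeptides assigned as core 1, seemingly missed by PNA ELISA, on a MUC1 reporter from COSMC-knockout HEK293 cells engineered for core 3. Laboratories report mixed results, and the effect is not established in mouse endothelium, so we will measure our own protein.

The construct will also be expressed in a knockout of C1galt1, the core 1 synthase. Neither line will have core 3 engineering. Both products will be tag-purified, desialylated, digested and run in parallel. Any enrichment will use Jacalin, which captures both glycans, whereas VVA favors Tn.

If later work requires podoplanin without core 1, MS-verified C1galt1-knockout product is a workable source. In this map, we will report residual core 1 wherever localized Hex1HexNAc1 exceeds the C1galt1-knockout background.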